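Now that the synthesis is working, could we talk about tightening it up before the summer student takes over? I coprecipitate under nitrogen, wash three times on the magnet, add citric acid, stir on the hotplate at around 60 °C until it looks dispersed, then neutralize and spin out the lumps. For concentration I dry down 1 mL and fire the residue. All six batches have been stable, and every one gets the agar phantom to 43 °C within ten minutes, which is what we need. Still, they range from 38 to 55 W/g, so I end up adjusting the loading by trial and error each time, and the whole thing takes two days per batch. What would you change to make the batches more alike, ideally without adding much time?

I'd start by replacing "around 60 °C until it looks dispersed" with a fixed temperature, time and pH. That step affects clustering, how much oxide the acid etches away and what you lose in the spin, and it's the one a student will judge differently. Use a probe in the liquid, hold 60 °C for the shortest time that reliably disperses it (try 30 minutes), and fix the citric acid dose per gram of iron. Neutralize promptly to pH 7 on a meter, and always spin at the same speed and time.

If the spread persists, look at the precipitation, which sets core size. Keep the base addition rate, stirring and temperature constant, and use iron(II) salt that hasn't browned.

That said, 38 to 55 W/g is unremarkable for coprecipitation and every batch does its job, so I wouldn't redesign anything. Firing the residue is fine for setting the loading, though sodium salts add a little weight, which is another reason to fix the citrate dose. It also counts etched iron, which barely heats, so uneven etching could explain some of your spread. To check, run magnetometry on frozen aliquots of your best and worst batches, extrapolating the linear high-field moment to zero field. If heating per unit of that moment agrees, etching is the likely cause.

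You can drop the trial and error straight away. Measure W/g under the same conditions each time, then scale the loading from a phantom that worked: if 10 mg/mL was right at 50 W/g, use 12.5 mg/mL at 40 W/g.

The biggest time saver is pooling several good batches and characterizing the blend once, which could give the student one stock for the whole summer.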